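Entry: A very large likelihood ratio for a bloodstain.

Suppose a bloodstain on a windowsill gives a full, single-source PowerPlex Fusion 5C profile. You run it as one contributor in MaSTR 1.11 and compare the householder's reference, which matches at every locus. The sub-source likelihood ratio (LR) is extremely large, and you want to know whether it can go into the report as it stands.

Assessment: A very large value is expected for a full single-source match. Misleadingly high Simple ("sub-source") LRs arise when three- or four-person mixtures are assigned an extra contributor. Simple ignores contributor position and then strongly includes people who are absent, so those mixtures call for the Overall LR, which holds position fixed across loci. This stain has one donor and is modelled with one, so there is only one position to occupy.

Action: No additional run is needed. Complete your routine technical review and report the value.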